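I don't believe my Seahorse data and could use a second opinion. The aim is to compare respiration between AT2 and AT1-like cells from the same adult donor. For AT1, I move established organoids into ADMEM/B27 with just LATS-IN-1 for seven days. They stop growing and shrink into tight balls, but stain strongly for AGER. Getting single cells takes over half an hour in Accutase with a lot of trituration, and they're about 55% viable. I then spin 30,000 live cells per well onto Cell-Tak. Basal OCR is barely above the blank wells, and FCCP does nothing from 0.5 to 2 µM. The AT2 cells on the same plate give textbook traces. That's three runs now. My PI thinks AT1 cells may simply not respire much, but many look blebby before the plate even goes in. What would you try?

I suspect your minimal medium is making stressed, compact organoids that won't dissociate intact. Blebbing, 55% viability and near-blank OCR suggest dying cells, so these runs can't tell you how much AT1 cells respire.

Add LATS-IN-1 to complete expansion medium for seven days, keeping CHIR99021 and growth factors. AGER induction doesn't require withdrawal. Digest in TrypLE for up to 30 minutes, pipetting gently and checking every four. Expect AT2 cells alongside mostly transitional AT1-like cells, so enrich for AGER.

Better respiration isn't guaranteed, so check live/dead staining before and after digestion, AGER-positive yield and the FCCP response. Also check after the run that cells haven't detached.

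Otherwise, differentiate in the Seahorse plate. Seed 10,000 to 20,000 AT2 cells per well on thin Matrigel, let them attach, then treat. Confirm AGER, seed AT2 controls later on the same coating, retitrate FCCP and normalise to nuclei counts.

If monolayers fail, assay intact organoids from both conditions in a spheroid or islet plate, normalised to DNA.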